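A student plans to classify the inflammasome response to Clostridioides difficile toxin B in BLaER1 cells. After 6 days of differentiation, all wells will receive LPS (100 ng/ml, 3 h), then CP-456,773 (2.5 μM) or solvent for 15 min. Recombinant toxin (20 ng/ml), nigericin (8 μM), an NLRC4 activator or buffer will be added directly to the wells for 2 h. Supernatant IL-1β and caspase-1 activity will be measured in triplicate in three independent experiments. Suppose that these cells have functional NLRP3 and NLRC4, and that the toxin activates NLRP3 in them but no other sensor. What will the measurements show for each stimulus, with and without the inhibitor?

Toxin B and nigericin will each raise supernatant IL-1β and caspase-1 activity, and CP-456,773 will reduce both responses to near background. The NLRC4 activator will raise both readouts with or without the inhibitor. Buffer wells will remain low in both conditions.

LPS priming supplies pro-IL-1β and prepares NLRP3 for activation. A second stimulus then assembles an inflammasome, activating caspase-1, which cleaves pro-IL-1β and gasdermin D. Mature cytokine and active enzyme escape through the resulting pores and cell lysis, so the two measurements should move together.

CP-456,773, also called MCC950, selectively blocks NLRP3, and 2.5 μM for 15 minutes is ample pretreatment. It remains present because the stimuli are added directly to the wells. Nigericin activates NLRP3 through potassium efflux, so its suppression confirms that the inhibitor works. NLRC4 does not need NLRP3, so its preserved response shows that the drug has not simply disabled caspase-1, cytokine release or the cells. Toxin B can activate Pyrin in other cells, but here it engages only NLRP3, leaving no alternative route once that sensor is blocked.

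One might wonder about LPS itself, which can trigger an alternative NLRP3 pathway in BLaER1 cells. That release builds slowly, and over roughly five hours it should be small compared with the response to an acute activator. Every well receives the same LPS exposure, and the buffer wells measure its contribution. At most, the inhibitor will slightly lower this baseline as well.

The absolute signals may differ between stimuli, so each should be compared with its own solvent control across the three independent experiments. Toxin B will share nigericin's sensitivity to the inhibitor, classifying its response as NLRP3-dependent in these cells.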